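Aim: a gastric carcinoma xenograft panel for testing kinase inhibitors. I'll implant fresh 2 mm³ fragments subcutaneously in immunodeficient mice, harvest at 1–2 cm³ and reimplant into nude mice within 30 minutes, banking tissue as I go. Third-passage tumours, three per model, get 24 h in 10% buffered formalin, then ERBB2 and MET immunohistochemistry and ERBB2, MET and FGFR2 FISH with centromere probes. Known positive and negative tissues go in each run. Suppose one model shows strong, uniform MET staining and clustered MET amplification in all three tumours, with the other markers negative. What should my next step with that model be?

This reads as a MET-amplified, MET-overexpressing model and a good candidate for a MET inhibitor. Drift during passage could undo that if the amplified cells were being lost, which would show as patchy staining or disagreement between tumours. Here the measurements come after passaging, close to the material that will be dosed, and all three tumours agree in both protein and gene copy number. A likely growth driver is also more apt to be retained than lost. The reading holds. Next, expand the model from banked early-passage tissue and randomise tumour-bearing mice to a selective MET inhibitor or vehicle, following tumour volume and phospho-MET to test dependence on MET.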